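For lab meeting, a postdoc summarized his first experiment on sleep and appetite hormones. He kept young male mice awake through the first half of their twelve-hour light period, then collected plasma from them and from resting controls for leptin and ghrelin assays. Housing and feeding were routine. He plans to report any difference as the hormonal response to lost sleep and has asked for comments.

Both hormones follow nutritional state, so that attribution is premature. Six waking hours can leave mice approximately 5% lighter despite routine feeding. Because labs see different responses, including unchanged or doubled eating, he should first measure consumption himself, along with weight change from two time-matched baseline weighings.

Lighter mice would require a food-deprived group that can sleep, or supplements while awake. Pair-feeding alone misses a deficit that arises at equal intake. Heavier eating would require matched portions or food removal in both groups, and would not prove that energy needs were met.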